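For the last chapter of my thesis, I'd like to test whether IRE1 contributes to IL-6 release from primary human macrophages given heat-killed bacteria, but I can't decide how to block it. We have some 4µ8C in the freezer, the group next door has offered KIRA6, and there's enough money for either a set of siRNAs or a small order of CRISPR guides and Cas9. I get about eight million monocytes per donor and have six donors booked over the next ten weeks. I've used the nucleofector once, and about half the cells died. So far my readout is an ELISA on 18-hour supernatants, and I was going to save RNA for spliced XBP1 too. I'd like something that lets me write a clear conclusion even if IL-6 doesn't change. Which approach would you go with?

I'd use lipid-delivered siRNA alongside 4µ8C. The inhibitor spares your limited cells but blocks only the RNase, and phosphorylated IRE1 can still signal to JNK. Evidence for that route varies between systems, so check it in yours.

- Use donor one to confirm knockdown with two independent siRNAs and test 4µ8C at 10, 25 and 50 µM, added an hour before bacteria. Choose the lowest nontoxic dose that suppresses spliced XBP1 by about 90% through 18 hours.
- For the other five, run DMSO, inhibitor, control siRNA and both IRE1 siRNAs with and without bacteria, using triplicates of 50,000 macrophages for ELISA.
- Measure spliced XBP1 and IL6 RNA at 4 and 18 hours (250,000 cells per well, DMSO and inhibitor only), plus final viability throughout. Include four-hour thapsigargin controls (300 nM) with and without inhibitor, since bacteria may induce little splicing.
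- Blot IRE1 in each donor. As cells allow, add phospho-IRE1 and phospho/total JNK at one hour, since flat splicing doesn't exclude activation.
- Use one bacterial batch at a submaximal dose, because saturation can hide a partial effect.

Report the paired IL-6 ratio across donors with its 95% confidence interval. If splicing is blocked and the interval is tight around one, you can conclude that IRE1 RNase activity is largely dispensable under these conditions. The same result after strong knockdown extends that to IRE1 itself.

If IL-6 falls with 4µ8C, check that knockdown agrees, since 4µ8C has off-target effects. I'd skip KIRA6, whose other targets, including p38, can affect cytokines. CRISPR would be better for removing the whole protein, but optimising nucleofection could consume several of your donors.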